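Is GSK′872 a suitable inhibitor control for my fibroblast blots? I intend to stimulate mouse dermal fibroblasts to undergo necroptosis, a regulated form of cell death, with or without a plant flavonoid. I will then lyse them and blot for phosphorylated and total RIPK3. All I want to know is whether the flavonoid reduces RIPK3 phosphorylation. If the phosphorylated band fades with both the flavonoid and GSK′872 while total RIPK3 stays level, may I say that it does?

The customary choice is GSK′872, and its weakness as a control shows up in a different measurement. In unstimulated mouse dermal fibroblasts, it causes no detectable change in RIPK3 heat stability on a western blot, despite binding the isolated kinase domain. That makes a negative cellular thermal shift result useless for ruling out RIPK3 binding there.

You are measuring phosphorylation in stimulated cells, with no heat stability readout involved. GSK′872 does block RIPK3 phosphorylation when these fibroblasts are driven into necroptosis, so it is a valid control for you.

Set up unstimulated cells, stimulated cells with vehicle, stimulated cells with GSK′872, and stimulated cells with the flavonoid. Harvest them together in lysis buffer containing phosphatase inhibitors. Divide the phosphorylated signal by total RIPK3, and compare each treatment with stimulated vehicle across your replicates.

Inhibiting the upstream kinase RIPK1 also removes this signal, so the blot does not identify the flavonoid's target, but your claim does not need it to. If the ratio falls, report that the flavonoid reduces RIPK3 phosphorylation.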